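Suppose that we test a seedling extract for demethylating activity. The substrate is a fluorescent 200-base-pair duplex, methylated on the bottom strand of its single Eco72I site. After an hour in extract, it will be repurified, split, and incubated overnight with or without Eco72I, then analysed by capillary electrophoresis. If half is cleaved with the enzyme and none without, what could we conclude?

Most readers will think first of nucleases in the extract, but the intact portion without Eco72I excludes them as the source of the fragments.

The weaker point is that a minimally modified starting material is assumed to give no signal. A process regarded as shut down often continues at a reduced level, and if each event is irreversible, the products build up. In mouse mammary glands, a permanent cell label meant to require doxycycline can appear during pregnancy without it, probably through promoter leak, and be mistaken for one cell type turning into another.

Here the irreversible event is cleavage, and the apparent conversion is from methylated to unmethylated DNA. If Eco72I cuts the starting substrate, an inert extract will look active.

With short duplexes, it does. At 1.8 units per pmol for 16 hours at 37°C, roughly half of hemimethylated DNA is cut, whichever strand bears the mark, while fully methylated DNA resists. The reason is unknown, and this longer substrate may give another figure, but the supposed result cannot establish demethylation. Digest substrate that has never met extract, alongside unmethylated and fully methylated versions, matching DNA amounts, enzyme and time. Require complete cutting of the unmethylated version and survival of the fully methylated one. Then consider only reproducible cleavage above the untreated substrate's level as evidence of activity.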